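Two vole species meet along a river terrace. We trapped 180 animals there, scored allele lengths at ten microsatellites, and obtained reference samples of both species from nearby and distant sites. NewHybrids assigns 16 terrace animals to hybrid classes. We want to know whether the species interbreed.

Start with how an allele gets its length. Repeats are gained and lost recurrently, so isolated species can reach identical lengths. Across only ten loci, some pure voles will happen to carry several alleles commoner in the other species, which resembles mixed ancestry.

Let f be the probability that a pure animal is called a hybrid. With no interbreeding, N animals then yield about N × f calls. Since f can be roughly 0.1, these 180 voles could yield 18. Sixteen calls may therefore mean no hybrids at all.

That rate rests on limited evidence, so measure yours. Simulate parentals, F1s, F2s and backcrosses from the references, analyze them with your actual settings, and take f as the fraction of parentals called hybrids. Require a count beyond the uncertainty of N × f.

Real ancestry should also withstand reanalysis. Compare Structure at K = 2, leaving disagreements unresolved, and distrust calls that change in subsets or without references. Finally, chance resemblance averages out across many loci, so seek confirmation with thousands of SNPs before concluding that the voles interbreed.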